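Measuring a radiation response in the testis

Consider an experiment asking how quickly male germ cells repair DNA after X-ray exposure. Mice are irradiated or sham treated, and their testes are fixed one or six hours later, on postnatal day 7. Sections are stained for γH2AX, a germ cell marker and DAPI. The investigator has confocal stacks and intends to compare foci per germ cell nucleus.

The appropriate scoring region depends on what lies against the nucleus. In spermatids, the developing acrosome is close enough to intrude on a DAPI outline, and it may attract anti-γH2AX. That possibility remains unconfirmed, with conflicting observations in round spermatids. Neither a blank no-primary slide nor a bright sex body excludes it. Investigators scoring spermatids should therefore check with an acrosome marker, mask only at stages with overlap, and match steps to allow for the genuine γH2AX of elongation.

At postnatal day 7, however, the germ cells are spermatogonia. Spermatids will not appear for roughly two more weeks, so these sections contain no acrosomes, and conventional scoring applies.

Identify germ cells by their marker and outline each entire nucleus in DAPI. Calibrate one focus threshold on sham and irradiated tissue, then count through the optical planes with group identities concealed. Summarize the counts for each animal, and compare each time point with its sham group. Support any difference with another γH2AX antibody and a direct break assay, such as the comet assay.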